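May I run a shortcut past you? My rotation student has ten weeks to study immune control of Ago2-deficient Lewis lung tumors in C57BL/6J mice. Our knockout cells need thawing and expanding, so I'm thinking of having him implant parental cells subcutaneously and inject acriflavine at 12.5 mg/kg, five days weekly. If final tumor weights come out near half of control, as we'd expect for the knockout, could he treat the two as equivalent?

Tumors of equal weight can contain opposite immune responses. With Lewis lung carcinoma, expect Ago2 deletion to approximately triple the leukocytes and your acriflavine regimen to remove about half of the usual infiltrate. Take away T and B cells, and the knockout's advantage goes while the drug's stays. Your student could hit the target weight and spend his rotation studying a different process.

The picture does vary between research groups, so make the comparison his project:

1. Thaw the knockout now, since he needs it alongside the drug.
2. Schedule common harvests for vehicle, acriflavine and knockout groups at about the fifth day of injections and the seventeenth day after implantation.
3. Use counting beads to obtain total CD45+ cells, and divide by the milligrams digested.
4. Follow all three groups, with an untreated wild-type control, for growth in both C57BL/6J and Rag2-deficient mice.

He may use the drug as a substitute only if it reproduces both the direction of the leukocyte change and the dependence on adaptive immunity. If time won't allow both tests, give him the knockout.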